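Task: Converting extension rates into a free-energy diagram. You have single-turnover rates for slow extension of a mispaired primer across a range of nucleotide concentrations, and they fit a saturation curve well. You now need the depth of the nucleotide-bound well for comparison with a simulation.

Obtain an independent Kd before applying ΔG° = RT ln(Kd/1 M). Despite slow chemistry, the rate midpoint can overshoot net Kd, perhaps because a second nucleotide stimulates incorporation. A tenfold overshoot makes the well about 1.4 kcal/mol too shallow.

Titrate nucleotide into enzyme carrying a conformational fluorophore, with excess dideoxy-terminated DNA, correcting for dilution and inner-filter absorption. Fit this jointly with normal-primer stopped-flow and quench data to expose primer artifacts, and use the resulting net Kd. How common the overshoot is remains unknown. Without binding data, leave the well's depth unassigned.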